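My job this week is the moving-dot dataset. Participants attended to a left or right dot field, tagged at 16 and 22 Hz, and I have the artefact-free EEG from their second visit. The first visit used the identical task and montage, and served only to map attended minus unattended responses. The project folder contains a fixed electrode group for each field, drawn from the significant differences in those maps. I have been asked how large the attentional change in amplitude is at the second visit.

Attention can alter a tagged response over the hemisphere on the stimulus's own side, even while the response is largest over the other one. So I need to know how these electrode groups were chosen. Had they merely been the strongest channels, with or without pooling the conditions, I would set them aside and run a scalp-wide cluster permutation test on the attention contrast.

They were drawn from that very contrast, though, using separate recordings of the same task. The effect has already been located, and none of the trials I am analysing influenced the choice. I can use the groups as they stand.

I will cut the opening 0.5 seconds and keep a whole number of seconds, so both tags complete whole cycles. From the detrended trials I will get the complex coefficients F, take |mean(F)| as the evoked amplitude for each condition, and average it within the appropriate group. Each person then gets (attended − unattended)/(attended + unattended) for each field. I will report the two means with confidence intervals.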